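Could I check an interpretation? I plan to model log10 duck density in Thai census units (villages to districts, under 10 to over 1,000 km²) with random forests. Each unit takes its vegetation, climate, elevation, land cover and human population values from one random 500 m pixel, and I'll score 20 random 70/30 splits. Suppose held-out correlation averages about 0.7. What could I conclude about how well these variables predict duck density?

The first consideration is whether one pixel can represent a unit. A 10 km² unit contains 40 pixels and a 1,000 km² district contains 4,000, so the sampled pixel could be a town or wooded hill within rice country. To undermine the analysis, such variation within units would have to rival the differences between them. Climate and broad topography vary mostly over longer distances, so one pixel usually captures them well. Land cover and population are noisier, especially in large districts. However, this noise is already included in the held-out score and tends to lower it, so it cannot explain away a correlation of 0.7. Averaging over each unit would probably bring a modest improvement.

Random splitting works in the other direction. Test units usually have similar neighbours in the training set, so the forest can partly use climate and elevation to recognise location. That is legitimate for filling gaps among censused Thai units, but performance in an unsampled region would probably be lower. Holding out whole provinces would measure the difference.

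The straightforward interpretation therefore holds: together, these variables predict log duck density moderately well for held-out units in the same census, accounting for roughly half its variance if predictions are well calibrated. The remaining error is about 70% of the standard deviation of log density, so individual units can still be wrong severalfold. The result supports mapping broad patterns, but does not establish causation or accuracy at 500 m.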